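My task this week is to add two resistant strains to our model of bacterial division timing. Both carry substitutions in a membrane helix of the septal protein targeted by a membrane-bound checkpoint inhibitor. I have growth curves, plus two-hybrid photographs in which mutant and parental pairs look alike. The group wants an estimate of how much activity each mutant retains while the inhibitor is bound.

That estimate is meaningless if the inhibitor never arrives, and full-length two-hybrid colour can survive a loss of recruitment. Before fitting, I need images of tagged inhibitor and a separate ring marker in native-locus mutants, with the fusion confirmed intact and comparably abundant. I will also request binding tests against both mutants and wild type using just the inhibitor segment that localizes alone, if a stable one exists. If rings lack inhibitor and segment binding falls, I should model reduced recruitment. Holding binding constant would disguise that loss as tolerance.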